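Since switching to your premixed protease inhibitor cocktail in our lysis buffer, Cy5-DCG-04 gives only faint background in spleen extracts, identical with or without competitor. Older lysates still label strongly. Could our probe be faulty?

Your probe is almost certainly fine, since it still labels the older lysates. The likely culprit is the inhibitor cocktail. Many premixed cocktails contain E-64, which irreversibly blocks the same active-site cysteine that DCG-04 labels, and often leupeptin, which also inhibits cysteine cathepsins. In effect, every sample has already been competed, so adding competitor changes nothing. Check the ingredient list for these and for antipain or chymostatin.

To confirm it, split an older lysate and give one half the cocktail at its working concentration and the other half the equivalent solvent. Leave both for 30 minutes in labelling buffer, then add probe. If the cocktail wipes out the bands, you have your answer.

Make fresh extracts without the cocktail, keeping them on ice and labelling promptly. A usual starting point is 50 mM sodium acetate at pH 5.5, 5 mM magnesium chloride and 2 mM fresh DTT, with about 1 mg/mL protein and 1 µM probe for 30 to 60 minutes at room temperature. Pretreat the control with 20 to 50 µM E-64 for 30 minutes. If degradation is a problem, pepstatin A and EDTA will cover aspartic proteases and metalloproteases without blocking labelling.

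If the cocktail has no effect in that test, check whether the new buffer's pH or reducing agent also changed. Several cathepsins lose activity at neutral or alkaline pH, and they need a reduced active site, so remake the buffer and run a fresh extract alongside an old one.

Dialysis or desalting will not rescue extracts that have seen E-64, but they remain useful for western blots. In future, split each homogenate before adding inhibitors so that you have material for both purposes.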